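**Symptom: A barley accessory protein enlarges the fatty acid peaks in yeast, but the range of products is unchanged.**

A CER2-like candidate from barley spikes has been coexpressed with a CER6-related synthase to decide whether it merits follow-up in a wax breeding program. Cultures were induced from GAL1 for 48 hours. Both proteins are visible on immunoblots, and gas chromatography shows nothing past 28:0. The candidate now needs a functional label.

**Explanation:** The longest fatty acid seen in yeast depends on the expression regime and host as well as on the introduced proteins. Galactose induction can make a chain-extending partner appear to affect only abundance, and a good immunoblot does not exclude this.

**Remedy:**

1. Transfer both genes to high-copy vectors with the constitutive GPD promoter, and culture for 72 hours at 30°C in selective glucose medium. This is the key change. Adopt it whole, because the contributions of promoter, sugar and duration are unresolved.
2. Work in a wild-type diploid. Haploids lacking native elongase genes can give misleading negatives.
3. Include empty vector and each gene alone, and verify sensitivity to 30:0 and longer products with standards.
4. Record length apart from abundance. Accept extension when a longer product is unique to the pair, and repeat in another diploid.

**Caution:** This advice rests on maize proteins, so retain the GAL1 cultures as a comparison for barley. Do not discard the candidate on one regime, and check its label against barley mutants or complementation.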